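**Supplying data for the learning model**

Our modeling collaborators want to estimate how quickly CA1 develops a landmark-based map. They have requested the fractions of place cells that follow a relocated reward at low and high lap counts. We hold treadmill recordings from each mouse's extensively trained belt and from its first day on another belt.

1. Label sessions by belt order before fitting. A second environment can stay mostly goal-referenced despite training, so joining our two points could invent a learning curve.
2. Match the second belt's lap count to the first, then repeat the half-belt reward move. This separates novelty from order.
3. Fit a recovery rate only if the fractions approach baseline. Otherwise, the model needs to allow for history.
4. Verify this locally, because the tactile-belt evidence is sparse and labs differ for unknown reasons. Virtual reality may show only a modest goal shift.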